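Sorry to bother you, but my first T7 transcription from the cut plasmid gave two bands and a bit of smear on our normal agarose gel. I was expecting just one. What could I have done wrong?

You may have done nothing wrong. On an ordinary agarose gel, RNA stays partly folded and can pair with itself, so a single transcript often gives two bands and some smear. These are the causes I'd consider, likeliest first.

1. The RNA is folded. Mix 200 to 500 ng with an equal volume of 2x formamide loading dye, heat at 70 °C for 5 to 10 minutes, and chill on ice before loading.
2. The plasmid wasn't completely cut. Even a little circular DNA gives overlong RNA because the polymerase keeps going around. Digest for longer, confirm a single linear band, and clean it up. Use an enzyme leaving blunt ends or 5' overhangs, since 3' overhangs (from PstI, KpnI or SacI, for example) can produce extra transcripts.
3. The upper band is leftover template. Add 1 to 2 units of RNase-free DNase I per 20 µL reaction for 15 minutes at 37 °C.
4. The polymerase is stopping early, giving a sharp, shorter band. Try transcribing at 30 °C, and check your map for a T7 terminator or a second cut site.

One gel should separate these. Run untreated RNA, denatured RNA, and DNase-treated, denatured RNA beside your cut and uncut plasmid. Use an RNA ladder, since a DNA ladder won't size RNA correctly.

If the bands merge after heating, it was folding, and if one disappears with DNase, it was template. A surviving band that is too long points to the digest, while one that is too short suggests early stopping. If it's still unclear, use a formaldehyde gel, or urea PAGE below about 500 bases.

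A little smear is normal, but a heavy downward smear suggests RNase. Shared tanks often carry it from minipreps, so wash the tank and comb and use fresh buffer. If that doesn't help, phenol-chloroform extract and precipitate the template, and add RNase inhibitor to the next reaction.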